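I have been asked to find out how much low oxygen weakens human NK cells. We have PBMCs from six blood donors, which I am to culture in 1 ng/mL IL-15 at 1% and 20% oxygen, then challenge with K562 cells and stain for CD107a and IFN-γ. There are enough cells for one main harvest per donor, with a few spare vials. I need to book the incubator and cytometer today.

Most people would culture for a week, expecting longer exposure to deepen suppression. But my control changes too. Normoxic NK cells divide and lose cytokine output, while hypoxic cells barely divide. By day 7, I should expect similar CD107a and higher IFN-γ in hypoxia. Division plausibly explains that reversal, though it explains the degranulation less well.

So I will book day 3, when both responses should be suppressed. I will keep the PBMCs whole, since enriched NK cells show little difference against K562 on either day. Each five-hour challenge stays at its culture's oxygen level. For each donor, I will divide the stimulated-minus-unstimulated percentage at 1% by that at 20%, and report both arms.

The evidence for this timing is limited, so my spare vials go to a pilot of days 3 and 7, with a division dye added before seeding. If a hypoxic IFN-γ advantage shrinks among equally divided cells, that points to proliferation. Any claim about cytotoxicity will need a target-death assay, because killing stays impaired on day 7 even when degranulation looks normal.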